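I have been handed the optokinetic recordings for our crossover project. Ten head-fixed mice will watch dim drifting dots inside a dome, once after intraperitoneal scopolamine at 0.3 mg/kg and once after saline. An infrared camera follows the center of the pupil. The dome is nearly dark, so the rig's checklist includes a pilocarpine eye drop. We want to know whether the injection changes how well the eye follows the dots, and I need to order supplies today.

The natural first move is to keep the pilocarpine and use more if the pupil gets too wide. But scopolamine will be occupying the muscarinic receptors that pilocarpine needs. Extra drops or carbachol would face the same block, with more systemic risk. I need to weaken the adrenergic dilator too.

So I will order brimonidine 0.2%/timolol 0.5%, since brimonidine reduces noradrenaline release. Each mouse must get it with pilocarpine on both days, or my within-mouse difference will include an eye drop effect.

My pilot will use 1–2 μL at injection, followed five minutes later by 1–2 μL of 1–2% pilocarpine, wicking after each. I will start recording about 15 minutes after that and finish within 90 minutes of injection. This schedule is unvalidated, and the benefit rests on reported experience, so I must find the smallest dose that holds tracking under scopolamine in our dome.

I will also correct the calibration for pupil diameter and watch alertness and temperature. Brimonidine can sedate, and timolol can slow the heart.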